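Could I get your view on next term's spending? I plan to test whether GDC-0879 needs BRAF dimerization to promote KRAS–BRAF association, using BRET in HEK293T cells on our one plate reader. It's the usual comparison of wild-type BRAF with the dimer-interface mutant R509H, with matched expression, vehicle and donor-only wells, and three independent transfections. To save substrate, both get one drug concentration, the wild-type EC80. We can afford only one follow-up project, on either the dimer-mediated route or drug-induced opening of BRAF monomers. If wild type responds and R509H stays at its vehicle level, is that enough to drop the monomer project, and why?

Let's ask what else could leave R509H flat. Matched expression rules out a shortage of protein, donor-only wells account for background, and three transfections make a chance failure unlikely. A wild-type response shows that the drug and reader work. None of these tells us whether the mutant binds the drug at the chosen concentration.

That matters because GDC-0879 favours the αC-in kinase conformation, which dimerization also stabilizes. If drug binding promotes dimerization, thermodynamic coupling requires dimerization to promote drug binding. Weakening the interface can therefore lower apparent affinity even though residue 509 is outside the pocket. R509H might open and bind KRAS perfectly well as a monomer, yet need more drug to do it.

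We can put a scale on this. With a simple binding curve, the wild-type EC80 is four times its EC50. A tenfold potency loss would leave the mutant at about 29% of its maximum response, a thirtyfold loss at 12%, and a hundredfold loss at 4%. We don't know the actual shift, but the latter two could easily look like vehicle, especially if the mutant also has a smaller BRET window. Both of our candidate mechanisms can therefore produce the proposed result.

Before allocating the money, we should titrate GDC-0879 against both constructs, reaching several hundred times the wild-type EC50 if solubility and cell health permit. That costs a few plates of substrate, which is little against a term's project. A right-shifted mutant response would keep monomer opening viable, although residual dimerization could also contribute. A mutant that stays flat throughout would give us reasonable grounds to fund the dimer route. The single-dose result is not enough to drop the monomer project, because it carries a real risk of mistaking weaker drug binding for a requirement for dimers.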